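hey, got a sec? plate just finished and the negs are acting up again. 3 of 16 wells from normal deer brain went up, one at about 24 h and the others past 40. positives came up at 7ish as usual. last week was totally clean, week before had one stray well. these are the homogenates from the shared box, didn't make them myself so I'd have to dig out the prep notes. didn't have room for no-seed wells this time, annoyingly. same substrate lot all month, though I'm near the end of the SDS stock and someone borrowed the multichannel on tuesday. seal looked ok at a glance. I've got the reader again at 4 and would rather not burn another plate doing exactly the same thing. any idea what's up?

My best bet is spontaneous conversion, given the late, scattered wells and normal positives, possibly helped by ageing SDS or the homogenates themselves. Low-level contamination comes next, and the 24 h well makes it worth checking. Without no-seed wells, this plate can't separate them.

Before 4, make fresh SDS and diluent, thaw a new substrate aliquot and put it through a 100 kDa filter. Use filter tips and a different pipette, and load the negatives before opening any positives. Also check whether the three wells were beside positives, on one pipette channel or low in volume, since edge evaporation would point to the seal.

I'd run eight to twelve wells each of no-seed with old SDS, no-seed with fresh SDS, the shared homogenate and an independent negative brain, using fresh SDS for both brains. Keep a few positives well away.

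If only the old SDS fires, bin it. If only the shared homogenate does, replace it or try a tenfold further dilution, and dig out those prep notes. If everything fires, change the buffers and then the substrate lot. If all are clean, keep the new setup and clean the multichannel before reusing it, though one clean plate won't prove much.

For today's results, apply your usual time cutoff and repeat any weak or late samples. If the negatives fail your acceptance criteria within that window, repeat the run.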